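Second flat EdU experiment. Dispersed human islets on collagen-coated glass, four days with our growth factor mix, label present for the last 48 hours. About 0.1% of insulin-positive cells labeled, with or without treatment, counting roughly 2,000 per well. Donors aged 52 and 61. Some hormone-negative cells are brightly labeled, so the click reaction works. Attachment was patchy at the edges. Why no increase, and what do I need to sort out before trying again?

Most likely your mix isn't overcoming the deep quiescence of adult human beta cells, and 0.1% is a normal baseline at these ages. However, that's only two labeled cells per well, so you could easily miss a doubling.

- Add 10 µM harmine as a positive control, expecting roughly 1 to 3% labeling. If only harmine works, your mix is the limitation. If it fails too, suspect the culture or donor.
- Count at least 10,000 beta cells per condition, label for all four days, and confirm hits with NKX6.1.
- Check phospho-Akt or phospho-ERK 15 minutes after adding the mix to serum-starved cells. If it relies on insulin or IGF-1 and Akt stays flat, suspect mTOR feedback, which blunts some human preparations but not others. Check whether 90 minutes with the mix plus 10 to 50 µM MSDC-0160, which damps mTOR, restores phospho-Akt.

Patchy edges are probably incidental, though laminin coating should help. If labeling stays flat, try younger donors or test the mix together with harmine.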